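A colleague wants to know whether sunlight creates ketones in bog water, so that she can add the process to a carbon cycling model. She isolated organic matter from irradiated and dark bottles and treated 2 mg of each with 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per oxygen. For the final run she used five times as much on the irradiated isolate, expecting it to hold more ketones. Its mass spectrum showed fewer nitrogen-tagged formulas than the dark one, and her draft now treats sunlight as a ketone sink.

Tagged formulas arise when carbonyls become amines, so their number reflects reaction efficiency as well as ketone content. In natural organic matter, efficiency can fall at high reagent doses. A fivefold step beyond the optimum may remove about half the nitrogen-containing signal, leaving a spectrum that looks underdosed. Her apparent sink could therefore come from the extra reagent, and it should stay out of the model for now.

She should calculate millimoles of oxygen for each isolate as milligrams times oxygen mass fraction, divided by 16. She should then treat both at 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents for 48 hours, with replicate reagent-free controls. Acidification before extraction belongs in a fume hood because hydrogen cyanide can form. This series is necessary because the decline is unexplained and has been examined in little material.

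The isolates should be compared where each one's nitrogen-containing signal and extracted nitrogen peak. Longer stirring can improve conversion but loses carbon, so reaction times must match. Even then, she is comparing approximate lower bounds, and any aldehydes made by sunlight will count too.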